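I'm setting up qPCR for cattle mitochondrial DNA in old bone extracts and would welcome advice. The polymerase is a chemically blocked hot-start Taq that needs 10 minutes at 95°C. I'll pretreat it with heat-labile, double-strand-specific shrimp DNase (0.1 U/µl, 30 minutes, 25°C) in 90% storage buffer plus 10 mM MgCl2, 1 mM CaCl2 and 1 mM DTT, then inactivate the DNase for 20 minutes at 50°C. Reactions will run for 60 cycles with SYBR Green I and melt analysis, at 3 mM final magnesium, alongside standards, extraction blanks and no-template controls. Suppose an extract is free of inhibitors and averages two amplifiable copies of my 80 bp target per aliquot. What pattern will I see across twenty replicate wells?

At two copies per aliquot, sampling sets the baseline. The Poisson probability of receiving no template is e^−2, or 13.5%, while about 27% of wells receive one copy, 27% receive two and 32% receive three or more.

The 50°C step could conceivably unblock some polymerase and encourage primer-dimers. To cost single-copy detections, it would have to release appreciable activity before cycling. A chemical block that needs ten minutes at 95°C reverses far more slowly at 45 degrees lower, and no primers are present during pretreatment, so the effect should be slight. Surviving DNase is also unlikely to matter, since it is heated with DTT, diluted into the reaction and then destroyed by the initial denaturation.

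Cattle DNA in other reagents, especially any bovine serum albumin, deserves attention because treating the polymerase does not remove it. About one contaminating copy per well would raise positivity to 95%, but would also turn roughly 63% of no-template controls positive, so the planned controls would expose it.

With clean controls, expect about 17 of the twenty wells to be positive and about three negative, with 15 to 20 positives being ordinary. Positives should cross threshold late, roughly at cycles 35 to 40, scattered over two or three cycles and sharing the standards' melt peak. Empty wells will stay flat or show late primer-dimer signal, usually with a different melt peak, and should be scored negative. Those dropouts reflect sampling, and extra cycles cannot rescue them.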